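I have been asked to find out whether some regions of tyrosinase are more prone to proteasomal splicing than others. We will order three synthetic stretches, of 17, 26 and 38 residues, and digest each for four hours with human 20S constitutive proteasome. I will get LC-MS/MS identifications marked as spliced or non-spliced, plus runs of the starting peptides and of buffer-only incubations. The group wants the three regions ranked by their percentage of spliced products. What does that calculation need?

My first thought is one percentage per peptide, but that could simply rank them by length. Around half of the distinct products carrying an original end score as spliced, whereas only about an eighth of the others do. The 17-mer should have the largest proportion of end-carrying products, so it could come first with no special tendency to splice. Those ends do not even exist in tyrosinase. They are just where we chose to stop the synthesis.

Before counting, I need clean lists. I will strike out whatever appears in the buffer-only runs. That still leaves a gap, because a chain that skipped a residue during synthesis can be cut by the proteasome into something that reads as a splice, and that fragment will never appear without enzyme. So I will search the starting-peptide runs for faulty chains, deletions above all, and drop every product with a matching junction. Any hydrophobic stretch deserves particular attention here.

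Next I will keep only sequences of at least eight residues, whether spliced or not, and count each once. Anything containing residue 1 or the final residue of its substrate goes in the terminal group, and I must check both partners of each spliced product for this. The remainder goes in the internal group.

For each group I will compute spliced / (spliced + non-spliced). That makes six percentages, which I will show with their counts, comparing terminal with terminal and internal with internal. I will head the columns as shares of unique sequences so that nobody reads them as amounts.

Any spliced peptides we want to pursue will have to reappear in a digest of independently made substrate, since impurity fragments vanish from a lot that lacks their precursor. The ranking I hand to the group will use the three internal percentages, with the terminal ones listed separately.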